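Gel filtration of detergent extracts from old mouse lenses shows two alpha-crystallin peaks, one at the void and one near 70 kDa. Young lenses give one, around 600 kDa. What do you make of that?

The void peak is probably real, since alpha-crystallin forms high molecular weight aggregates with age. I'd be more cautious about the 70 kDa peak, especially as old lenses normally retain some 600 kDa material. In order, I'd consider these explanations:

1. The detergent is dissociating aged, modified oligomers. One or a few 20 kDa subunits with bound detergent could run there. Old lenses may also yield less soluble protein, raising the detergent to protein ratio, so match concentrations between ages.
2. The peak isn't mainly alpha-crystallin. Beta-crystallins elute nearby, as do Triton and NP-40 micelles, which absorb at 280 nm. Run a buffer blank and blot the fractions for alphaA and alphaB.
3. Proteolysis has disrupted assembly, either in the lens or during extraction. Look for bands below 20 kDa, and include EDTA and protease inhibitors to limit calpain activity.

The most informative test is to homogenise young and old lenses without detergent, then run each soluble fraction with and without it. If the 600 kDa peak returns in the old sample and disappears with detergent, the aged oligomers are probably less stable. If the void peak needs detergent extraction, it probably comes from insoluble or membrane-bound protein, so extract the pellet separately. Superose 6 or a sucrose gradient will help size it.

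If your running buffer lacks detergent, put the 70 kDa fraction on a gradient too, where small species will stay near the top. Large prion aggregates can elute there, apparently by sticking to the column until micelles release them, though this varies and may not apply to crystallins.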